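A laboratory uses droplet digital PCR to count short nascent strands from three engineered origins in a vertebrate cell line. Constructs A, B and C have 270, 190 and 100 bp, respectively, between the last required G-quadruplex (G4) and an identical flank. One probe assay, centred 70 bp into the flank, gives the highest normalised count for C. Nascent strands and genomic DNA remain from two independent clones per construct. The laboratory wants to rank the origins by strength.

Question 1. Does the highest count establish that C is strongest?

No. The assay lies 340 bp from the G4 in A, 260 bp in B and 170 bp in C. Nascent strand abundance forms a peak even when the strands are a kilobase long, so each count reflects position as well as strength. Digital PCR counts the molecules covering its target, and it therefore has the same problem as qPCR. A displacement of this size can change signal about twofold.

Question 2. How should the measurement be redesigned?

Give every construct an assay at the same distance from its G4, even though this requires different primers. Set zero at the 3′ end of the last required G4 and count downstream on the G-rich strand. Choose a distance, D, that permits an insert-specific amplicon in each construct. With L as the length before the flank, place the midpoint D − L into the flank. For D = 340 bp, the positions are 70 bp for A, 150 bp for B and 240 bp for C, each to within about 20 bp.

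Calibrate each assay on genomic DNA from the relevant line. Divide the nascent-to-genomic ratio at the target by that at a strong endogenous origin in the same preparations, which also accounts for copy number. Measure background about 5 kb away.

Question 3. What would justify a ranking?

Run every assay on both clones of each construct containing its target, and plot enrichment against G4 distance. Superimposed profiles suggest equal strength, while separation at several matched distances supports a real difference. These plots also reveal the local position effect, for which existing evidence is too limited to supply a correction factor or a best distance. A shifted or broadened profile rules out ranking from one assay. Replication timing offers an additional check, although it can change while nascent strand signal is largely preserved.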